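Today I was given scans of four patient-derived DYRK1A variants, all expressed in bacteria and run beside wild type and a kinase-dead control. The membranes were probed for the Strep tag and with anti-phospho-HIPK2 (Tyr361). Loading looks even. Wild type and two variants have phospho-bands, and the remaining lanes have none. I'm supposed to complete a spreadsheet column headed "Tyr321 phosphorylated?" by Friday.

I'll rename that column "Tyrosine autophosphorylation detected" and note that the residue is unassigned. This antibody also binds DYRK1A-Y321F from bacteria, so neither its similar epitope nor its earlier use lets me read these bands as Tyr321. The empty kinase-dead lane doesn't help with location, because every autophosphorylation site disappears together. If we need Tyr321 specifically, I'll express Y321F in parallel and look for an antibody that detects wild type but misses that mutant, checking that the mutant still autophosphorylates elsewhere. Failing that, I'll request tandem mass spectrometry.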